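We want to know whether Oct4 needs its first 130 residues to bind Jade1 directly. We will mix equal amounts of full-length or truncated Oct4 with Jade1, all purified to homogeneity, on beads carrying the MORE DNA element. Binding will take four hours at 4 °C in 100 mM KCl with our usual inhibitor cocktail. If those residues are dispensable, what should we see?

A long incubation comparing an intact protein with a trimmed one raises the question of whether both will last. When degrading enzymes share the tube, the more exposed form can be eaten away and mistaken for a weak binder. In cell lysate that can happen to this very truncation, probably through the proteasome, which is why MG-132 is added there.

Your components are purified, however, so the cell's degradation machinery has been left behind. Go ahead with your usual buffer, wash three times at the same salt concentration, and include Jade1 with DNA beads alone. If binding is direct and the region is dispensable, both constructs should recover Jade1 above that background. Compare them at similar Oct4 recovery, and read a reproducible difference as a difference in binding.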